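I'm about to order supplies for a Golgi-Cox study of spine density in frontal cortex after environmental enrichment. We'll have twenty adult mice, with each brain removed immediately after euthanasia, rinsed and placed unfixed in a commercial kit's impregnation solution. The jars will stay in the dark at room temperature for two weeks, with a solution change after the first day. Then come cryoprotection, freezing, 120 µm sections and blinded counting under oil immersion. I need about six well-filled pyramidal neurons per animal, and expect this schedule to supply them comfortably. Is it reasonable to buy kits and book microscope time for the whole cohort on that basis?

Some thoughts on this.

The main question is whether this schedule will yield enough complete, separable neurons. Golgi-Cox labels only a small fraction of cells, but mouse frontal cortex contains a very large number of pyramidal neurons and spans multiple 120 µm sections. Six usable cells per animal is a modest demand, even after rejecting those that overlap or are poorly filled.

Tissue preparation could reduce that yield if prior fixation or a long postmortem delay interfered with impregnation. Neither applies here, since fresh, briefly rinsed tissue is the usual input for these kits. Two weeks in darkness at room temperature, with a solution change after the first day, is also a conventional schedule for adult mouse brain. Incomplete penetration is a small concern for a structure as superficial as cortex, and the incubation is not long enough to make heavy background especially likely.

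Sectioning will cut some dendrites, which would matter for reconstructing entire arbors. Spine density requires only intact segments of adequate length, and 120 µm sections should provide plenty while remaining accessible to typical oil objectives. Freezing can crack impregnated tissue, but the planned cryoprotection addresses that. Spines hidden above or below the shaft will be undercounted, although this should affect both groups similarly under blinded counting. Nothing about environmental enrichment gives a clear reason to expect the stain to fail in one group.

Yes, it is reasonable to buy the kits and book microscope time for all twenty mice. The expectation of about six well-filled pyramidal neurons per animal is very likely to be met, and the work can proceed on the stated schedule.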